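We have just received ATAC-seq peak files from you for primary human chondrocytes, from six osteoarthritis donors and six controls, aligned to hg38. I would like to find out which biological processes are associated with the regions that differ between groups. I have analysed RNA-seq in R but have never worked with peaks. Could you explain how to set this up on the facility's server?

I'd use DiffBind to find the regions that differ, then rGREAT to link them to biological processes. It is much like RNA-seq, with a shared set of peaks in place of genes. You will need the filtered, indexed BAM files as well as the peaks, because the test uses read counts. Ask us for their location, along with your login and how to start R and submit jobs on the server. Around 8 cores and 32 GB of memory should be ample, and BiocManager can install DiffBind, rGREAT, ChIPseeker and the hg38 annotation packages in your own library.

Make a sample sheet with columns SampleID, Condition, Replicate, bamReads, Peaks and PeakCaller (set to "narrow" for narrowPeak files). Load it with dba(), remove hg38 blacklist regions with dba.blacklist(), and run dba.count() with minOverlap = 2 and summits = 100. This counts reads in 201 bp windows at peaks found in at least two donors. Check the PCA and fraction of reads in peaks before testing, since differences in library quality can masquerade as disease effects.

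Continue with dba.normalize(), dba.contrast(), dba.analyze() and dba.report(), using an FDR of 0.05. Alternatively, export the raw counts to DESeq2 if you know it well. Include sex or batch where relevant, but twelve donors will support only one or two covariates. Check age too, as osteoarthritis donors are often older.

Run great() separately on regions that gain and lose accessibility, using GO Biological Process and hg38. Supply all tested peaks as the background, or you will mostly rediscover general chondrocyte biology. ChIPseeker will label nearby genes, which helps you check that a term isn't driven by many peaks around a single locus.

Enhancers can skip nearby genes, so if most of your regions are distal, also try polyenrich() in chipenrich with its enhancer plus 5 kb promoter map. This uses known enhancer-gene links and gives unlinked peaks to the nearest gene, since dropping them loses real signal. If the map is only available for hg19, lift your regions over first. Run unchanged peaks too, to spot general chondrocyte terms.

If few regions pass, which is quite possible with six donors per group, rank genes by the test statistic of their promoter peak and run fgsea. This misses distal enhancers, but can reveal modest, coordinated shifts.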